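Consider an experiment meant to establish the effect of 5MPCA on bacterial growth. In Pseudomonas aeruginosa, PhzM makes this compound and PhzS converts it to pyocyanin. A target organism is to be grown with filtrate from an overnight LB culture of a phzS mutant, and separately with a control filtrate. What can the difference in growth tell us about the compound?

Any effect of 5MPCA depends on its dose, which equals its filtrate concentration times the filtrate fraction in the assay. With phzS mutants of at least one P. aeruginosa strain, that concentration is close to zero in overnight LB. The dose is then negligible, and unchanged growth says nothing about potency. We therefore need a source that delivers, and E. coli expressing phzA-G, phzM and late-frameshifted phzS does. As findings are not uniform across labs, either source needs LC-MS confirmation at m/z 239.0815. Start with the E. coli producer, and assay growth once that signal is confirmed.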